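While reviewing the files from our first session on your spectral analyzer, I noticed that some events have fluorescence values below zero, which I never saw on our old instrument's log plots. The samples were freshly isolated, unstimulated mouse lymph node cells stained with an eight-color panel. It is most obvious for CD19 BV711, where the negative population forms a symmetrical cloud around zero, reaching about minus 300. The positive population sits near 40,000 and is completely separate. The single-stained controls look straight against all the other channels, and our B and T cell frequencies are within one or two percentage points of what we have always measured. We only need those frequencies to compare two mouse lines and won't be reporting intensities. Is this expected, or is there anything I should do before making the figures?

Yes, this is expected, and you can go ahead with your frequencies. A symmetrical negative cloud around zero, well-separated positives and straight single-stained controls are what correctly unmixed data look like.

Unmixing estimates how much of each dye is on each cell from measurements that contain some noise. For a cell with no BV711, the estimate lands slightly above or below zero. Your old log plots could not display zero or negative values, so such events were piled against the axis.

For the figures, use a biexponential (logicle) scale and adjust the linear region until the negatives form one compact, fully visible population. An axis minimum of around minus 500 to minus 1,000 should suit BV711. Keep each marker's scaling identical for both mouse lines, and make sure any CD19-negative gate extends low enough to include the whole cloud, since those events are ordinary cells that belong in your counts.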